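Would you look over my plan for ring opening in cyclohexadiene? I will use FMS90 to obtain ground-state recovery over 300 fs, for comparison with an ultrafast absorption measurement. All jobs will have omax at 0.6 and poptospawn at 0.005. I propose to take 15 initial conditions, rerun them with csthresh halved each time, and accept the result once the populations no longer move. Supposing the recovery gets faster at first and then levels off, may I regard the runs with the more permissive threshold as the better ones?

Yes, you may. Your series varies csthresh, and loosening that threshold is the right way to converge it.

The case in which a seemingly more permissive setting misleads is a series in omax. That parameter is both a lower bound on a child's overlap with its parent and an upper bound on its overlap with existing functions after back-propagation. Moving it relaxes one condition at the expense of the other, and both extremes slow transfer in a two-dimensional butatriene cation model. Your omax stays at 0.6 in every job, so that trade-off does not enter your comparison. Lowering csthresh simply lets weaker coupling trigger a spawning attempt.

Carry out the plan as follows.

1. Save the positions and momenta for the 15 initial conditions, and start every member of the series from those files. Keep the electronic structure and integration settings the same.

2. Leave omax and poptospawn as you have them. Your 0.005 already meets the recommendation of 0.01 or below.

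3. Run the first csthresh, halve it, and run again. Overlay the averaged ground-state populations across the full 300 fs, since curves can end at the same value while rising at different times.

4. Continue halving while the curves change. If recovery speeds up along the way, conclude that the higher threshold was withholding spawns needed for transfer. A poor csthresh can have a large effect, so these repeats are a good use of your allocation.

5. Stop when a further reduction changes the populations by less than the precision you need for the experimental comparison. If the lowest value still shifts them, extend the series downward.

6. Once you reach the plateau, take a csthresh from it and run your full production ensemble. Use that recovery curve for the comparison with the absorption measurement.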